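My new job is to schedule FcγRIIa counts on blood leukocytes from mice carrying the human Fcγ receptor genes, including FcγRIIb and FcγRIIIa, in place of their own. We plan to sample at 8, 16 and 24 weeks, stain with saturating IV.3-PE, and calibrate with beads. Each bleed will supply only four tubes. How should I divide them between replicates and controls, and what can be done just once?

Before dividing anything, I need to know what a tube measures. I'll be using enough antibody to fill one receptor, in animals that also make its close relative. Preference for a target isn't exclusivity, and at saturation the relative can contribute. Replicates would only repeat that error.

On human cells IV.3 can pick up FcγRIIb. I suspect it will here too, wherever IIb is plentiful, and then an age trend in IIb would look like one in IIa. I can't assume these mice have human expression patterns, and labs don't all agree even about human blood, so I have to check.

It's tempting to block once, note the difference and carry on unblocked. But that difference could change with age, so the block goes into every measurement tube. On ice with azide, I'll add a validated human Fc block, then 10 µg/mL unlabeled aglycosylated 2B6 for about 15 minutes, then IV.3 with no intervening wash.

Each bleed gives two blocked replicates, one fluorescence-minus-one control and one unblocked comparison. Beforehand, I can compare staining with and without the Fc block, and confirm on human blood that my 2B6 silences B cells while sparing monocytes.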